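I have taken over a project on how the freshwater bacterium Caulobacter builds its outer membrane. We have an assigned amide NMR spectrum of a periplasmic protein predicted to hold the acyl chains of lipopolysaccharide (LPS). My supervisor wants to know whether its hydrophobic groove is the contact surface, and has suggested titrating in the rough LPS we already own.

I will get smooth LPS before using any protein. Its O-antigen aids dispersal, whereas our rough material could remain inaccessible and make a working groove look inactive. I will step from 0.1 towards 0.8 mg/mL in matched, detergent-free buffer, seeking small shifts around the groove without expecting them to level off. At each step I will check peak heights against the starting spectrum, pausing if they fall broadly, which probably means binding to micelles. I am extrapolating from E. coli transport proteins, so this first run is a pilot.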